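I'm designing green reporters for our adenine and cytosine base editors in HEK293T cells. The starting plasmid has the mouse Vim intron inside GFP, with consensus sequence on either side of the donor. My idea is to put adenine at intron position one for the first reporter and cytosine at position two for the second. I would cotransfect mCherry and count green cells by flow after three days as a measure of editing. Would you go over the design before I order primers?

A quick count from those plasmids would score unedited cells as edited. In this setting, cells fluoresce after any single substitution in the first two intron bases, so both reporters would be on before you added an editor.

Put your two changes into the same plasmid. Adenine editing then restores the first base, and cytosine editing restores the second. Either edit leaves a tolerated single mutant, so one construct can report both editors without ever regaining the canonical donor.

Start by checking that your guides place each target base within the relevant editor's window. Clone the combined mutant and a few alternative double mutants that one edit would convert to a single mutant. Changing both bases turns the signal off, although this hasn't been established for every possible pair.

Next, clone the expected edited products. Your two original designs are useful here, since they are exactly the on states of the combined mutant. List the other editable bases in each window and build those bystander products too, because an edit in the neighboring exon can destroy fluorescence.

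Transfect every construct separately in triplicate, with mCherry and no editor. Add the unmodified parent and an mCherry-only control. On day three, gate on red cells and compare both percent green and green intensity. Measure each on state directly, as you can't assume it equals the parent.

Provided the parent is bright, keep pairs with an off state at the mCherry-only background and a strong on state. If the double mutants glow as well, examine your gating and look for fluorescence that doesn't depend on splicing.

Finally, transfect the selected sensor with each editor and its guide, and report the green share of red cells beside a no-editor control. Order primers for the double mutants, and use your single mutants as positive controls.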